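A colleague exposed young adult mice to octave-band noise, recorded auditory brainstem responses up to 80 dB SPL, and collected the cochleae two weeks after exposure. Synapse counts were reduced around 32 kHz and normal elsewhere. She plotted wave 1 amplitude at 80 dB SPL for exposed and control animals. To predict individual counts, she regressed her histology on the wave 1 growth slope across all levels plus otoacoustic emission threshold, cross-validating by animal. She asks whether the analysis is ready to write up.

Relying on 80 dB amplitudes or growth slopes is customary, and it falls short when synapse loss is broad, as with aging or long-past noise. There, wave 1 at 60 dB SPL predicts counts better. These mice, however, have a focal lesion just two weeks after exposure, where lowering the level offers no benefit. Her 80 dB plot is appropriate, and the slope adjusted for emission threshold is a sound predictor, calibrated on her own lesioned ears. She should write it up as planned and report the cross-validated error.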